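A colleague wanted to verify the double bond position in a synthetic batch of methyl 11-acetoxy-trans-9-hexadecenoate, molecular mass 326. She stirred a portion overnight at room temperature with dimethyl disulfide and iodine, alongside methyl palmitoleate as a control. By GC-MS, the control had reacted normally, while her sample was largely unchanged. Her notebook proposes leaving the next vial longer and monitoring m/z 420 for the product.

**Review.** A longer reaction is sensible, but monitoring 420 would miss the main products. Unlike the control, this compound is an allylic acetate. It slowly trades acetate for a methylthio group while staying unsaturated, probably through a cation that can accept sulfur at either C9 or C11.

She should allow four days, acquire full scans, and look for two thioethers of mass 314, which is 326 minus 12. The groups outside C9–C11 weigh 71 and 157. Adding 86 to each predicts m/z 157 for one isomer and 243 for the other. They may overlap, so she should compare spectra across the peak.

Even then, addition will be far from complete. Thioethers should account for somewhat over half the material, and tris(methylthio) compounds for about a quarter, at mass 408 with fragments at 131 and 217. These estimates have a narrow basis and need checking against her chromatogram.

Finding both thioethers would not make her batch impure. To finish the assignment, she should hydrogenate untreated ester over Adams' catalyst and confirm oxygen at C11 by alpha cleavage, which places the original double bond at C9–C10.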